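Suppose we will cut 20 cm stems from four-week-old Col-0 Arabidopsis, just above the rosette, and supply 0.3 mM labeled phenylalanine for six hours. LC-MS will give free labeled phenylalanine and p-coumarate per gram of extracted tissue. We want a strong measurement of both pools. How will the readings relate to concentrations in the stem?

An extract reports the mass-weighted mean of its tissues. If the bottom 2 cm has mass fraction f and concentration B, and the remainder has concentration U, the reading is C = fB + (1 − f)U.

After this feed, B is roughly twenty to thirty times U for both labeled compounds. Assuming uniform mass per length, f = 0.1. Taking U = B/25 gives C ≈ 0.14B.

Whatever causes the gradient, a whole-stem extract thus dilutes the basal signal about sevenfold and represents neither region. Make f equal one by extracting the bottom 2 cm alone.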